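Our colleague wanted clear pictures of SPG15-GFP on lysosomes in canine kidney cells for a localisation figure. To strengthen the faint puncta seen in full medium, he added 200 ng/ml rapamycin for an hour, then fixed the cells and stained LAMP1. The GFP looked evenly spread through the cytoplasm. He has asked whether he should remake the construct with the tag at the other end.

Replace rapamycin with an hour of starvation before recloning anything. Starvation clears mTORC1 from lysosomes, whereas inhibitors trap it there, where it may exclude AP-5/SPG11/SPG15. In HeLa cells, rapamycin strips away even the fed puncta within an hour, so his diffuse signal could come from a working construct. Competition is unproven and canine cells need checking, so image fed, starved and drug-treated cells together, staining mTOR and LAMP1. Expect starvation to disperse mTOR and add SPG15 puncta, and rapamycin to keep mTOR punctate while SPG15 drops below baseline.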